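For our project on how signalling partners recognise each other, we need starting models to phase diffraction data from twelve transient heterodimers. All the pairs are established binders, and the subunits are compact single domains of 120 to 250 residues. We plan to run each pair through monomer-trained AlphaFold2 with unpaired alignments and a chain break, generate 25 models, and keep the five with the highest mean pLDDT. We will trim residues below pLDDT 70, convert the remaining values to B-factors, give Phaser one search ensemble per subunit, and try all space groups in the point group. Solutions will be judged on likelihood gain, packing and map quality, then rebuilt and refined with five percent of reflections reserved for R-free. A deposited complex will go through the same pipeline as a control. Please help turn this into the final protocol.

The obvious worry is that monomer-trained AlphaFold2, given unpaired alignments, will dock these transient partners wrongly. It may well do so, since it has little information about covariation between the chains, and mean pLDDT would not reliably pick out the correct interface. But we need to ask what Phaser actually takes from the prediction. With one ensemble per subunit, it places each partner independently against the diffraction data, and the predicted docking is discarded. The interface we eventually interpret comes from the crystal.

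What we do need is an accurate fold for each subunit. Unpaired alignments still carry the information within each chain, compact single domains are favourable targets, and there are no interdomain hinges to get wrong. Ranking on mean pLDDT is reasonable for that purpose. One partner could dominate the average, but probably not enough to leave us with five poor models of the other. Binding loops might adopt different conformations in the complex, though trimming should remove many uncertain ones, and the rest can be rebuilt into density.

On the crystallographic side, a small subunit may give a weak signal alone, but placing its partner first should help. Trying every space group in the point group covers mistaken screw axes. A weak complex might crystallise as only one component, which should show up as a failed second placement and missing density. Model bias is a modest risk, addressed by map inspection and the free reflections. The deposited control could flatter the predictions if it was in the training set, but it still checks the mechanics, and each new solution stands on its own data.

We can adopt the protocol as written: generate 25 models, keep the best five, trim below pLDDT 70, convert to B-factors, and search with each subunit's superposed ensemble. We then judge, rebuild and refine as planned, with the deposited complex alongside.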